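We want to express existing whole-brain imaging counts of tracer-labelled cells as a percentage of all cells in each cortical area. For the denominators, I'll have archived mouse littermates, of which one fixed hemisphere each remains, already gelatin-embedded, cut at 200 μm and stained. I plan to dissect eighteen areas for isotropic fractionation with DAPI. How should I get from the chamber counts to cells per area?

Long storage can weaken antigens, but your denominators rely on DAPI and need no antibody.

The harder matter is that just one term of your ratio comes from material picked apart into numerous pieces. Such work tends to lose a little at every manipulation, and a loss confined to one term doesn't cancel.

Here it shrinks the denominator. Cortex processed like this sums to roughly 25-30% less than unsectioned cortex, even with unwashed suspensions, probably because slight losses in cutting, trimming and transfer add together. A population that is really 5% of an area would appear to be about 7%.

Homogenize each area in a known volume, such as 500 μl containing DAPI, sample directly from the homogenizer, and multiply concentration by volume. Ideally you would then scale by the ratio of the intact opposite cortex to the regional sum, but you have no intact side. Since your workflow is similar to the one for which the loss is known, multiply each count by about 1.4, and label the results as estimates using a borrowed factor. The evidence for that number is thin, so carry a range of at least 1.25-1.6 into your percentages, and give the raw counts too. If you can get a few fresh brains, section one side of each, count the other cortex whole with matching boundaries, and calibrate your own factor.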